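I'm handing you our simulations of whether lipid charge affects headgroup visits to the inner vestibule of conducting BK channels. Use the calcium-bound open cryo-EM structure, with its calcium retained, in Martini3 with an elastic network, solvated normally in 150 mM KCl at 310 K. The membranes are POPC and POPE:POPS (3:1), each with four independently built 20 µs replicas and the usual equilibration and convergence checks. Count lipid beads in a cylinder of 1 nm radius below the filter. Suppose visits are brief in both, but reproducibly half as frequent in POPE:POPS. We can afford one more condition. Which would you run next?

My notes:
I have one condition to spend on explaining a twofold difference, so I need to decide what most limits its interpretation. Sampling seems an unlikely culprit. The visits are brief, each membrane has 80 µs across independent builds, and the difference reproduces. Lipids exchange around a protein quickly in Martini, so more of the same would mostly narrow the error bars.

The model is only a stand-in for a conducting channel. The elastic network holds the calcium-bound backbone near its cryo-EM shape, and each water bead represents four molecules, so I cannot infer permeation or gating. A dry vestibule could attract lipids artificially, but the open BK cavity is wide enough for many water beads, and brief visits do not suggest a collapsed, lipid-plugged pore. Restrained side openings could alter absolute entry rates, though both membranes face the same restraints. An atomistic run would probably collect too few events to improve on this comparison.

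The membranes themselves differ in two ways. Going from POPC to POPE:POPS adds negative charge to a quarter of the lipids, but also replaces choline with ethanolamine in the other three quarters. The tails match, so chain chemistry is not responsible. However, PE has a smaller headgroup, interacts more strongly with its neighbours and packs more tightly, which could plausibly halve excursions into the vestibule with no contribution from charge. Changing the salt or adding more PS would leave that ambiguity in place.

Either POPC:POPS or pure POPE would supply the missing comparison. Pure POPE asks directly whether PS is needed in the membrane where the drop appeared. Its taste for curved phases is no obstacle, since it forms a fluid bilayer at 310 K.

I will run pure POPE, with four 20 µs replicas and everything else unchanged. If it resembles the mixture, PE explains the drop; if it resembles POPC, PS does; an intermediate rate implicates both. I feel sure of the choice, though I cannot call the outcome.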